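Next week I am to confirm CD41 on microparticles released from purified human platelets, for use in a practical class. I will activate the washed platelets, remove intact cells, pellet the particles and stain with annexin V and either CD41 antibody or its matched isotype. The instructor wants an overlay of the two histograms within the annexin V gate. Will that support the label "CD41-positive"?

These particles bud from platelet membrane and take its abundant CD41 with them. I would distrust an isotype comparison for lineage markers on leukocyte particles, where antibodies stain even when the parent cells lack the target, and would add particles from two or more antigen-negative cell types. But mine come from purified platelets, and their CD41 staining is specific, typically around tenfold over isotype among annexin V-positive events. That figure is no pass mark. I will make the requested overlay and read a clear, repeatable shift as CD41-positive.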